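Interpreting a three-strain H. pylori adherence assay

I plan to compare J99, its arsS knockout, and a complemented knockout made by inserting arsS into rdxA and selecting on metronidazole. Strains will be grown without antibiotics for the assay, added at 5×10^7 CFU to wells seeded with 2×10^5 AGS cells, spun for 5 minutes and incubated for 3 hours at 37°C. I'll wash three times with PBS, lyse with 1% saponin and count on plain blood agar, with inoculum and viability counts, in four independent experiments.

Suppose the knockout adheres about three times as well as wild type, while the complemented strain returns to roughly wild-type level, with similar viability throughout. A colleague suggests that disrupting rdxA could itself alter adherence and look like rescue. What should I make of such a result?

For rdxA disruption to mimic rescue, I'd need it to cut adherence about threefold, coincidentally cancelling the arsS effect. RdxA is a nitroreductase whose loss prevents metronidazole activation. It has no established role in attachment, and the locus is a routine complementation site. With no drug in the assay cultures or counting plates, resistance gives no advantage. An indirect fitness cost is conceivable, but losing two thirds of the recovered bacteria within three hours should show in the viability counts. I consider that explanation unlikely.

Next I wonder whether the dose or timing distorts things. I get about 250 bacteria per seeded cell, somewhat fewer if the cells have divided, so binding sites could start to fill. That would tend to compress differences, though, and the knockout's threefold excess shows that wild type and complement aren't sitting at a shared ceiling. Growth can't readily explain it either. With doubling times of roughly three hours or more, there is time for about one doubling, so even complete arrest of one strain would give only about twofold, and the viability counts are similar.

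I'd therefore read the result as it stands: losing arsS increases adherence to AGS cells about threefold, and restoring it reverses that, so ArsS signalling restrains adherence under these conditions. I'd report adherent CFU relative to each strain's inoculum. An arsS knockout carrying an empty rdxA insertion would answer the colleague directly, but I'd expect it to remain highly adherent and wouldn't hold the conclusion for it.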